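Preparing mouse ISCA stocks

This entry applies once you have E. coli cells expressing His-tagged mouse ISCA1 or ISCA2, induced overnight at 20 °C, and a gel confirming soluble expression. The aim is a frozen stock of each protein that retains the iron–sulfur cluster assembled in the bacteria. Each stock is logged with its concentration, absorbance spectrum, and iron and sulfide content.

1. Choose the atmosphere for each protein individually, starting ISCA1 in air and ISCA2 in the glovebox. Excluding oxygen by habit can precipitate ISCA1, which in air can keep a nearly full, transferable [2Fe–2S] load. Results elsewhere are inconsistent, so verify this on your first batch by purifying half the pellet each way in the same buffers. Keep known oxygen-sensitive proteins out of air.

2. Work cold to protect the protein. For ISCA1, sonicate in 50 mM Tris-HCl pH 8, 50 mM NaCl, 0.1% Triton X-100, 5 mM DTT and 1 mM PMSF. Spin at 144,000 × g for 90 minutes. Digest DNA with DNase I and 10 mM MgCl₂ for 45 minutes, then clarify again.

3. Bind to Ni-NTA equilibrated in lysis buffer lacking DTT and PMSF, and elute with 200 mM imidazole. Do not strip the cluster, since apo-ISCA1 is unstable.

4. Compare the halves' UV-visible spectra before their yields, because a protein can stay loaded after air changes its cluster type or binding site. If they differ, default to the glovebox.

5. If they match, select the higher value of moles of soluble monomer × occupancy / 2, taking occupancy as the lower of iron and sulfide per monomer. This counts only soluble, loaded dimers.

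6. If only air works, compare whole-cell Mössbauer spectra of induced and uninduced ⁵⁷Fe-labeled cultures. This independently identifies the cluster present in E. coli, which should be [2Fe–2S] for ISCA1.

7. Run a portion on Superdex 75 in 100 mM Tris-HCl pH 7.5, 100 mM NaCl and 5 mM DTT, expecting mainly dimer. Confirm cluster retention here and after a trial freeze–thaw before risking the rest.

8. Label all stocks for anaerobic transfer assays, because tolerating air during purification does not make the transfer reaction safe in air.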